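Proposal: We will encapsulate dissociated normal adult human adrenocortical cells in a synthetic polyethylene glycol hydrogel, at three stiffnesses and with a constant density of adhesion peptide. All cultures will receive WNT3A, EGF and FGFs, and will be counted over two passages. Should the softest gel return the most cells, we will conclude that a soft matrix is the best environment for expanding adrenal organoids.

Review: Every arm encloses the cells, so the design cannot reveal any cost of enclosure itself. That cost may be small for cells that generate an organoid singly. For cells that construct one by moving together, a surrounding network is probably an impediment, and the winning gel may simply be the least obstructive.

Adult adrenocortical cells assemble collectively, and in Matrigel they grow adherently and are mostly lost at passaging. Your polymer may behave differently, so this is only a suspicion. Still, you could end up recommending a material that performs worse than none.

The supported default for these cells is matrix-free suspension, which gives expansion until about passage three. Keep the main stock that way, at about 30,000 cells per well in 24-well plates coated with 1.6% Pluronic F-127 for two hours and washed twice with PBS. Test your gels on spare aliquots from the same donor, comparing cells recovered per cell seeded after passaging. Claim an advantage only if a gel beats the floating cultures.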